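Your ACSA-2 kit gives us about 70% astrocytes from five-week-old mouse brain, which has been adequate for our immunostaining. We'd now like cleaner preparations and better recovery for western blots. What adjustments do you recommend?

I'd start by staining your eluate for O4. In juvenile brain, oligodendrocyte lineage cells are a likely contaminant, probably because some carry the ACSA-2 antigen, ATP1B2. Use density-based debris removal and red cell lysis if you don't already, since debris clogs columns and costs you cells, but expect O4-positive cells to remain. If they're plentiful, deplete them with Anti-O4 MicroBeads before adding any ACSA-2 beads. After FcR block, label for 15 minutes at 2–8°C at the data sheet dose, wash, run a column, and take the flow-through and washes into selection. Myelin Removal Beads may miss cells bearing little myelin.

For recovery, dissociation usually matters most. Use fresh tissue, papain with DNase for about 30 minutes at 37°C, and slow trituration without bubbles. Pass it through a prewetted 70 µm strainer, rinse the strainer well, and pellet at 300 × g for 10 minutes.

For up to ten million total cells, the usual ACSA-2 labeling is 80 µL of PBS with 0.5% BSA and 10 µL of FcR block for 10 minutes, followed by 10 µL of beads for 15 minutes, both at 2–8°C. Check this against your kit's data sheet. Warmer or longer incubations increase nonspecific binding. Use an LS column if an MS column runs slowly. A second column improves purity but loses some cells and is unlikely to remove contaminants that have bound beads, so keep it only if the gain justifies that.

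The benefit of depletion may vary with age and region, so on the next run, split one suspension to compare purity and yield with and without it. Save the input, flow-through and eluate for counting and staining. Few astrocytes in the input implicate dissociation or cleanup, while many in the ACSA-2 flow-through suggest underlabeling or overloading. O4, CD11b and CD31 staining will show which contaminants remain. If you need better than about 85–90% purity, flow sorting is the fallback, at a cost in yield.

For westerns, wash twice in protein-free PBS, since BSA distorts protein assays, then lyse in 30–50 µL of RIPA with inhibitors. Pool two or three brains per replicate if necessary. Normalize to total protein, and blot for ALDH1L1, MBP and IBA1 alongside whole brain lysate. Papain can clip surface proteins, so check that your target survives digestion.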